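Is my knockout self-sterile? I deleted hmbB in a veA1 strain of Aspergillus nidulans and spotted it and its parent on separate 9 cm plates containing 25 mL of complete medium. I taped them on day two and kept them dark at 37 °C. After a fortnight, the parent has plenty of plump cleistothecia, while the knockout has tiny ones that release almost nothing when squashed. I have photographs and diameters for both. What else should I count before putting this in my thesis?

Best answer: Every one of your knockout plates was taped. An hmbB deletion apparently needs intermediate oxygen restriction, so both taped plates and unsealed ones of ordinary depth give tiny, nearly barren bodies. Your parent fruits either way and cannot warn you. You could be understating yield several hundredfold.

Repeat both strains on 40–45 mL of complete medium per dish, leaving the colonies free edges. Keep the lids on but never seal them, and incubate in darkness at 37 °C, outside any airtight box. Run taped and 25 mL unsealed plates alongside, since the evidence is limited and oxygen's role is only inferred.

Then look along the colony perimeter, where the few normal-sized cleistothecia form. Record their frequency separately from the miniatures, and clean, measure, crush and count at least ten individually.

Give them longer, too. Harvest separate plates at two, four and six weeks, watching for drying. Spores become abundant at four to six weeks while their already poor viability falls towards zero, so four weeks is a sensible compromise.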